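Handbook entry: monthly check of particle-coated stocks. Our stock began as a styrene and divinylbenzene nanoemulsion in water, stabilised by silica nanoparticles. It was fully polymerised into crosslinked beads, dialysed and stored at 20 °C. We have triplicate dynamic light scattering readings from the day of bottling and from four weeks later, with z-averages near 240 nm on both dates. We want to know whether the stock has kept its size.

1. Compare the two z-averages against the scatter of the triplicates, because the routine check is appropriate here. It can miss coarsening in liquid emulsions whose slightly soluble oil migrates between droplets over weeks. Crosslinked beads cannot exchange material in that way, so there is no hidden ripening to pursue by separating sizes.
2. Glance at the polydispersity and inspect the bottle as usual, since solid beads can still clump.
3. If these look normal and the averages agree within repeatability, record the size as unchanged and release the stock.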